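When does an experiment really begin? For the bacterium Acinetobacter baumannii, it begins in the starter culture. Cells from an unshaken starter build much more biofilm on glass than shaken ones, even after dilution to equal density. Signals between cells probably accumulate in the still broth and prepare them to attach.

For winter wheat, it begins in the field. Breeders rank hardiness by freezing leaves and measuring their fluorescence. Freshly hardened leaves predict survival poorly, while undamaged late-winter leaves do better, possibly because their membranes first need natural frosts. In both cases, a uniform test reads a state acquired before it started.

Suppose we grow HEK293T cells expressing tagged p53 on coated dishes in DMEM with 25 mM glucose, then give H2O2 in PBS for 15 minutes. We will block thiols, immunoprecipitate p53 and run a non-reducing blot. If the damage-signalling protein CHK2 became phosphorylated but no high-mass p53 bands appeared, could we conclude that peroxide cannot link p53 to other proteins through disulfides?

We could not. The PBS, like the dilution or the freezer, standardises only the final stage. The growth medium corresponds to the starter flask and the winter weather. Those examples tell us where to look, but the direction has to be learned from p53 itself: high-glucose cells yield almost no complexes, even at doses that trigger damage signalling. Glucose probably sustains the NADPH supply that lets cells remove the bonds. We would be mistaking a property of the culture for a property of the protein.

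Unlike the wheat, these cells need no earlier taste of the challenge. Culture them in 5.6 mM glucose and add peroxide in that same medium, since a last-minute change to buffer does not recover the bands. The evidence is limited, but complexes then roughly match those produced by the oxidant diamide. Pilot overnight against several days of adaptation, run both media with untreated controls, and look for discrete bands that collapse to monomer on reduction.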